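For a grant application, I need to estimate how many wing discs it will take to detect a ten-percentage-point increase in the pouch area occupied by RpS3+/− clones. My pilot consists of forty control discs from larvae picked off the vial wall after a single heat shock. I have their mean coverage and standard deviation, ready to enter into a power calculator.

Larvae picked without sorting come from two populations, because Minute clones cover substantially less of the pouch in males. Let the male fraction be p, the male and female means M and F, and their variances vM and vF. Averaging over both gives:

Mean = pM + (1 − p)F

Variance = p·vM + (1 − p)·vF + p(1 − p)(F − M)²

The last term comes entirely from pooling and inflates your sample size. Chance differences in p also shift group means, imitating rescue or enhancement.

Therefore, repeat the pilot with sexed larvae and take the standard deviation s within one sex. For 80% power at a two-sided 5% level, you need roughly n = 16s²/Δ² discs per group, with Δ = 10 and s in percentage points. Include same-sex controls in every heat shock.

Neutral clones lack the gap, and autosomal FLP does not remove it. The evidence is from one laboratory, so check it in your pilot. Budget separately for scoring border apoptosis, which shows no detectable sex difference and distinguishes competitive death from growth.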